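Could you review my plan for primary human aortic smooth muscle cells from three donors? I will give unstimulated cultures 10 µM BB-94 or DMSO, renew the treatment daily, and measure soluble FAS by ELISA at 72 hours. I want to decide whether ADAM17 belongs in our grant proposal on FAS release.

Your ELISA signal will come from whatever FAS the antibodies recognize in the medium, which can include cleaved, alternatively spliced and vesicle-borne forms. In human vascular smooth muscle cells, BB-94 lowers that signal only slightly, even with daily renewal, whereas ADAM17 knockdown does lower it. Your plan could therefore discard a contributor.

If the drug does little, deplete ADAM17 before deciding.

1. Transduce separate cultures with two independent lentiviral ADAM17 shRNAs and a non-targeting control, at one infectious unit per cell with magnetic assistance.
2. Allow 48 hours of growth, 48 hours in 1.2 µg/ml puromycin and 48 hours of recovery.
3. Verify depletion by western blot.
4. Collect medium 72 hours later, and express FAS per cell.

This procedure works, although it has not been shown to beat inhibitors under matched conditions. The drug might leave real cleavage unblocked, or depletion might reduce other FAS forms indirectly. If both shRNAs lower release, include ADAM17 in the proposal, and budget for splice-form, vesicle and rescue experiments before claiming cleavage.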